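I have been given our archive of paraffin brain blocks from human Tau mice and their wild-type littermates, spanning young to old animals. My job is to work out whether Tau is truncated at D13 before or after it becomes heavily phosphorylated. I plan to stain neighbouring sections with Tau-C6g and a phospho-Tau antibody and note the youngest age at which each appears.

The whole ordering rests on what the first Tau-C6g signal means. This antibody stains paraffin brain sections from wild-type mice, although their Tau is reported to lack the epitope. I could therefore put truncation first on the strength of a fragment that is not there. The wild-type blocks are the most valuable ones in the archive, and I will start with them.

1. I will stain wild-type brain, transgenic brain and a positive control in one run, with adjacent sections receiving Tau-C6g or no primary antibody. Wild-type staining occurs at 1:100 after 20 minutes of pH 9 retrieval at 97 °C, and a different protocol would need the same controls.
2. If the sections without primary show background, I will correct that before interpreting anything.
3. If wild-type brain still stains with Tau-C6g, I will drop the stain as a measure of cleavage.
4. If wild-type brain is blank and transgenic brain stains, I will preadsorb the antibody. Caspase-6-digested recombinant Tau must remove the signal, and undigested Tau must leave it.

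Should the stain fail, I can try a denaturing blot if we have matching frozen tissue. I would load 20 µg of lysate beside a standard of 189 ng of recombinant human Tau digested with 330 ng of active Caspase-6 for 1 or 4 hours at 37 °C. Wild-type lysate and undigested Tau would be the negative controls. The antibody detects that standard, but it has yet to be shown to detect the cut in brain. An empty lane at a young age would therefore not put phosphorylation first.

I will cut only the control series for now. If it fails and no blot supports cleavage, I will report the phosphorylation time course, leave D13 cleavage undetermined, and seek another method before ordering the two events.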